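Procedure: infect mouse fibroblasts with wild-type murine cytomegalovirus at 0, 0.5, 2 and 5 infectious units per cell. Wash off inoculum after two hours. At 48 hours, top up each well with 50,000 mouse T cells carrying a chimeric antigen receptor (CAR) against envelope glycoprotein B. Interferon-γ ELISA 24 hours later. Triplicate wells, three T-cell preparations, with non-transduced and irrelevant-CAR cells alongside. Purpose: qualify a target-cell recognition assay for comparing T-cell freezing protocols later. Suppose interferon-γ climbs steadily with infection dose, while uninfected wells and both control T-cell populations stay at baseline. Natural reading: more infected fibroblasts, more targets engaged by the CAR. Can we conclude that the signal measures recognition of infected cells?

Let's see what could produce that curve. Viral stimulation of T cells regardless of their receptor should show up with the irrelevant CAR, and tonic signalling should show up in uninfected wells. Both are at baseline, so the response very likely depends on the CAR meeting glycoprotein B.

But where is that glycoprotein? You wash off the inoculum, so little free input virus should remain. Then again, this is wild-type virus in permissive cells, with a replication cycle of roughly a day. By 48 hours the cells should be releasing progeny, and you're topping up the wells, so the T cells land in two days' accumulation of virions and membrane debris. A CAR binds native antigen, and particles carrying many copies could cross-link it, especially once stuck to plastic or cells. That signal could also rise with dose while leaving every control at baseline.

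Does the shape of the curve help? Poisson statistics give about 39, 86 and 99 percent of cells initially infected, and secondary spread should narrow those gaps. A substantial rise from 2 to 5 therefore suggests more antigen per cell or more released antigen, since there are hardly any more cells to infect. The infected cells may well contribute, but we can't tell how much. And that matters later, because a thawed T cell's response to particles needn't track its ability to engage a target cell.

So no, you can't conclude that yet. At 48 hours, transfer the cell-free medium from each dose onto uninfected fibroblasts and add CAR T cells, alongside infected monolayers that you've washed and refed before adding theirs. Read both at about six hours, before newly infected cells make much glycoprotein B. A strong response to washed monolayers, with little to transferred medium, would support using that washed, shorter assay for your freezing comparison.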